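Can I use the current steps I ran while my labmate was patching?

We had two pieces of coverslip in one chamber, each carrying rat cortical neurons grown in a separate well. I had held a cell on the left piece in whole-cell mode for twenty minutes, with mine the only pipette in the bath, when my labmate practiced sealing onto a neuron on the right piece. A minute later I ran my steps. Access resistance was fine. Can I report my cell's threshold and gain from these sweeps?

Yes. Timing would matter if your labmate had sealed within your cell's network. The approach and seal can launch a calcium wave that leaves responding neighbors more excitable for minutes, even with bath solution in the pipette and no change in input resistance. You would then wait 5-10 minutes after the latest seal, preferably 10, before measuring anything, including cell-attached spikes.

However, that wave needs physically connected cells, and yours grew on separate glass. Your own seal was also twenty minutes old. Analyze the sweeps as usual and report both values.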